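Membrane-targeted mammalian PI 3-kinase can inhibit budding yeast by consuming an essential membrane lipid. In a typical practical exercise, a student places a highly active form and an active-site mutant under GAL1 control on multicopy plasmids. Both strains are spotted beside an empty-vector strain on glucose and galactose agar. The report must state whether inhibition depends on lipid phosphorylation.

Read the plates as two enzyme doses, beginning with the lower. Glucose repression is incomplete, and a potent catalyst may impair growth at that residual dose. When starting densities match, poor growth of wild type alone on glucose supports catalytic dependence and should never be dismissed as uneven loading.

This conclusion survives the failure of both strains on galactose, where massive expression may magnify slight mutant activity or cause noncatalytic harm. An in vitro activity assay helps distinguish these explanations. The pattern is established for few enzymes, so if both strains grow normally on glucose, proceed to galactose.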